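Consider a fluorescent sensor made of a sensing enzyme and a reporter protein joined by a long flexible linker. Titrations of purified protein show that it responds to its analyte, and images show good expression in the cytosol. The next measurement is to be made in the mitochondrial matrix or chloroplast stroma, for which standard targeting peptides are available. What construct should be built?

An organelle signal requires that the protein be expressed, be imported, and respond once inside. Titration tests response, and cytosolic imaging tests expression. Neither tests import, so a linker that hinders only import passes both checks.

Adding a targeting peptide is sufficient only if the attached protein can be delivered. NTRC–roGFP2 with a 45-residue Gly/Ser/Ala linker can fail to accumulate in either organelle, whereas 30 residues permits targeting with ordinary peptides and preserves the NADPH response. Since the two organelles use different import machinery, the shared cargo is the thing to change before trying stronger peptides.

Response sets the opposite bound, because too short a linker could hinder contact between domains. The method follows from these two constraints. Build two or three lengths with the same targeting peptide, including about 30 residues and the original. Image each against an organelle marker, test each with analyte, and keep one that passes both checks.

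The mechanism is unknown and the evidence concerns one sensor, so 30 is a starting value for that comparison.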